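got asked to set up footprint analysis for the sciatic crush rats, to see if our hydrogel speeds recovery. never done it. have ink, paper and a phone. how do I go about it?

Use the sciatic functional index (SFI), which compares injured and healthy hind prints.

- Build a corridor about 10 cm wide and 60 to 100 cm long, lined with paper and ending in a dark box. Train the rats for three days, then record a baseline before surgery.
- Coat both hind soles thinly with nontoxic ink and collect three to five clear prints per side, ignoring pauses. Repeat weekly for six weeks, or twice weekly in weeks two to four, when faster recovery should show.
- Photograph the sheets from directly above with a ruler in frame, and measure in ImageJ, blind to treatment.
- Record print length (PL, heel to third toe), toe spread (TS, toes one to five) and intermediate spread (IT, toes two to four).

Convert each measurement to (injured minus healthy)/healthy, then calculate SFI = −38.3 × PL + 109.5 × TS + 13.3 × IT − 8.8. Around 0 is normal and −100 is complete loss.

Untreated crushes largely recover in four to six weeks, so compare recovery curves against crush-only controls, using one average per rat per session. Check for toe chewing, which needs veterinary attention and can make prints unusable. Guarding a sore paw also alters prints, so if rats hold it up or lick it, compare the groups' touch sensitivity with von Frey filaments before reading SFI as motor recovery.

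Practise on uninjured rats first, as too much ink blurs the toes. If prints still smear, photograph the rats standing in a clear box from below and use the static sciatic index.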